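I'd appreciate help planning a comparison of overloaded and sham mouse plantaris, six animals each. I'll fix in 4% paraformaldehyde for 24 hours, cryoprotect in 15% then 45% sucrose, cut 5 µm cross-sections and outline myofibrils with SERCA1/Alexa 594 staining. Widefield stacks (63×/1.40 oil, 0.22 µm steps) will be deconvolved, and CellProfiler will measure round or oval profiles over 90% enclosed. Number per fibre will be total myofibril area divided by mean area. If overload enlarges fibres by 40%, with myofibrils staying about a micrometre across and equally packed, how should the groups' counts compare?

I'll take 40% larger to mean cross-sectional area. A myofibril one micrometre across covers about 0.8 µm², so an illustrative 1,500 µm² fibre at 80% packing holds roughly 1,500, and a 2,100 µm² fibre holds roughly 2,100.

My main worry is whether blur shifts borders or merges neighbours. At this aperture and wavelength I get roughly 0.27 µm lateral resolution, comfortably below the myofibril spacing, and 0.22 µm steps adequately sample an axial resolution of roughly 0.7 µm. Still, a 0.05 µm error in radius changes area by about 20%, so absolute counts are approximate. With equal size and packing, though, that bias should cancel between groups. Erasing the difference would need mean profile area overestimated by 40% in overloaded muscle alone, which I have no reason to expect.

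I also wonder about rejecting incompletely enclosed profiles. That is harmless if they only drop out of the mean, while total myofibril area covers the whole fibre. Summing only accepted profiles would undercount, although similar acceptance rates would still preserve the ratio.

I expect about 1.4 times as many myofibrils per fibre after overload, with unchanged mean size. If the 40% refers to diameter, the count should roughly double.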